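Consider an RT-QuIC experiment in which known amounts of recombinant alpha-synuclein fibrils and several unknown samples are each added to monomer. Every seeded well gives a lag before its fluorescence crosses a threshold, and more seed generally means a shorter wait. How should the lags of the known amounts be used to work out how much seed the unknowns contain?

Suppose standards follow lag = a − b log₁₀(mass). If handling shortens a sample's lag by d, its inferred mass is multiplied by 10^(d/b).

In at least one assay, freezing water dilutions makes d positive, especially at low concentrations, so no single offset cancels it. Fibrils in cerebrospinal fluid show no obvious freezing shift there, but that fluid itself speeds or slows seeding depending on the assay, and donors differ.

Therefore, gauge donor variation by spiking several negative donors' fluid equally, call cross-donor estimates approximate, and calibrate with standards sharing the samples' diluent and freezing history.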